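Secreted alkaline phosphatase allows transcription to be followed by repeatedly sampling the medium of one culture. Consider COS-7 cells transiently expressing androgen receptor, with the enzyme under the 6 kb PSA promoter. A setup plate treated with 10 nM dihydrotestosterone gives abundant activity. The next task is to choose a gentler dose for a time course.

Before committing to a dose, titrate this construct at 0, 1, 2, 3, 5 and 10 nM, and choose the lowest concentration reliably above vehicle. Tight hormone binding makes 1 nM look sufficient, yet the PSA promoter can be almost silent there, whichever enzyme reports its activity. Nearly its whole response may appear within that last tenfold step. If the experiment requires 1 nM, drive the enzyme from two hormone response elements and a TATA box. Not every laboratory sees this promoter difference, so include that construct in the titration.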